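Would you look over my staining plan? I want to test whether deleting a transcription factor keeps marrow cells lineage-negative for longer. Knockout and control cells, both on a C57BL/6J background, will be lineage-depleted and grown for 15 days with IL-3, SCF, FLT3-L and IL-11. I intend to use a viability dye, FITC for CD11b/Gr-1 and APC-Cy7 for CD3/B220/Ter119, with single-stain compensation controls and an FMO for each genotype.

Your plan needs an isotype tube for each genotype. Fifteen days is long enough for mast cells to take over, and they can bind that APC-Cy7 pool nonspecifically. An FMO lacks the pool and misses this, so its gate scores the dimly stained cells as lineage-positive. A difference in mast cell numbers could then pass for a difference in lymphoid or erythroid output.

First, add FcεR1α in a third antibody channel. Next, split each sample into full stain, FMO and isotype tubes, and handle them alike. The last gets the complete panel, with CD3, B220 and Ter119 exchanged for controls of identical isotype, fluorochrome and concentration.

Gate above the isotype's dim population wherever it exceeds the FMO, and retain the FMO gate where they coincide. Verify with fresh marrow that real positives remain above the line, since faint ones can be lost and isotypes only approximate the real antibodies' stickiness.

Then compare genotypes separately for lineage-negative cells that carry FcεR1α and those that don't.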